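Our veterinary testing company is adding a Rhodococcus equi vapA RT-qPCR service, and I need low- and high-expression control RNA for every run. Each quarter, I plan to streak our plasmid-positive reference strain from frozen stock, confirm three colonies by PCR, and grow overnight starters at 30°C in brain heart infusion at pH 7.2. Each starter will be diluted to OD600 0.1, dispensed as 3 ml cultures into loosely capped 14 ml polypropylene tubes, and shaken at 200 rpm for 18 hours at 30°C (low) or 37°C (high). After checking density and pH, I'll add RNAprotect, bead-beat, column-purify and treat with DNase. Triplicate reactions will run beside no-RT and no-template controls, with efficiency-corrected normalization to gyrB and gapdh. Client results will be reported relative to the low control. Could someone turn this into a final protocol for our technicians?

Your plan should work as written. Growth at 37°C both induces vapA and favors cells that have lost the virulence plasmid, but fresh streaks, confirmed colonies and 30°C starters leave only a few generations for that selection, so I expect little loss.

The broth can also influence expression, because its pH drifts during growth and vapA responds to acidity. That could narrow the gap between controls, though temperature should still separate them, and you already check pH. Is anything else being assumed inert in the culture that sets your reporting scale? Polypropylene would ordinarily seem safe, and no general principle says otherwise. It took experiments, still limited in scope, to show that plastic can switch on vapA at 30°C. Some lots do nothing, while others lift the transcript well over tenfold above its level in glass, and other plastics can do the same. Your low control could thus be partly induced, pushing client results down by an amount that changes with each purchase of tubes.

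I would make one amendment before issuing the protocol. Tell technicians to grow starters in glass, and to grow both sets of 3 ml cultures in loosely capped 16 mm glass tubes. Your medium, timing, extraction, PCR controls and normalization can stand. Add that plastic may be substituted only after several tubes from that particular lot have matched glass at 30°C, within replicate variation, using the same fill and shaking.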